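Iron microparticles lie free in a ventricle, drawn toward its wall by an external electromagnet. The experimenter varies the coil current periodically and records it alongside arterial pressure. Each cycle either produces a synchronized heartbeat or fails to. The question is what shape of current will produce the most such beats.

Suppose each captured beat arises from rapid deformation on impact, a mechanism that is inferred rather than proven. A particle starting at rest gains kinetic energy of at most force × distance traveled. If it is pinned, that distance is nearly zero, however strong the pulse. Restoring the distance requires both removing the field and allowing time to loosen. Hence use square pulses of about 30–60 ms, with zero field for the remaining majority of the cycle: at 5 Hz, use 40 ms on and 160 ms off. Release also lets blood remove particles, so some washout is the price of capture.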